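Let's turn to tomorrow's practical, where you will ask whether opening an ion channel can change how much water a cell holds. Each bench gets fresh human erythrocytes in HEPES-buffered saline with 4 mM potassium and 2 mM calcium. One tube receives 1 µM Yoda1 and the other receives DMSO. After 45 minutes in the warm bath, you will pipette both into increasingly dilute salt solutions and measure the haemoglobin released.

Is that long enough? Always ask what the cells are sitting in. Had we used RPMI with Albumax, you would expect no separation for about three hours, and you would have to come back at six and twenty-four, probably because that medium is low in calcium. But your tubes hold saline with two millimolar calcium, where this dose works within half an hour. So follow the schedule as written. Find the tonicity that lyses half the cells in each tube, and read a lower value with Yoda1 as water loss.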